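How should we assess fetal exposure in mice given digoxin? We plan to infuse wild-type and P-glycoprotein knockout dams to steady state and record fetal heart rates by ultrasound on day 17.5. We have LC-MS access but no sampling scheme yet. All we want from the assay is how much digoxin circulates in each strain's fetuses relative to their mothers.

Best answer: This resembles using a drug's passage to judge a pump, which misleads when some of the drug travels by an unguarded path. In mouse placenta, digoxin probably evades P-glycoprotein through gap junctions between the two syncytial layers, so it understates changes in activity. Measuring that activity calls for bulky, lipophilic paclitaxel, corrected for protein binding.

Your question, however, is digoxin exposure itself. Molecules that arrive through junctions are as much a part of that exposure as any others. If the strains come out nearly alike, that is the correct answer for this drug.

So measure digoxin in the ordinary way. Confirm the plateau, collect maternal and fetal plasma together straight after the scan, and report both concentrations and their ratio for each litter.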